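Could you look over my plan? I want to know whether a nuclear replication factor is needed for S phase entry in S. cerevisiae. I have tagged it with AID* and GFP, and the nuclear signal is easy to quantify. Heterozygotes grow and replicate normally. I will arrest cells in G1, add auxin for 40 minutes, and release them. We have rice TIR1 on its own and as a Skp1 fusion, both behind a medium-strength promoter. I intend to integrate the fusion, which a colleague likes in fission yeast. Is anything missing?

Your 40-minute window is what matters here, and it calls for plain TIR1. Tethering Skp1 sounds as though it should help the ligase assemble, but in budding yeast it can weaken degradation. Expect nuclear clearance in roughly 20 minutes with plain TIR1 and roughly two hours with the fusion. You could release cells that still contain the factor and wrongly call it dispensable.

The fusion does preserve the starting level, whereas plain TIR1 can remove about a third without auxin. Your healthy heterozygotes suggest that this is tolerable.

1. Integrate plain TIR1, keeping the medium promoter, because strong expression increases leak.
2. Measure background-subtracted fluorescence F without auxin, and calculate leak = 1 − F(receptor)/F(no receptor), using the identical tagged construct.
3. Add 1 mM NAA to both strains and image every few minutes, following F(t)/F(0).
4. Compare S phase entry in tagged and untagged cells without auxin.

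These timings rest on limited GFP reporter evidence, so confirm that your factor disappears in arrested cells before fixing the release time.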